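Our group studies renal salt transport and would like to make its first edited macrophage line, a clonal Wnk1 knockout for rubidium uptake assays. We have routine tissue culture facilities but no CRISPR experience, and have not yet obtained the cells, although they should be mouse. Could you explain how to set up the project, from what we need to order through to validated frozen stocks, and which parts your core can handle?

Start with immortalized mouse bone marrow macrophages lacking NLRP3, ASC or caspase-1. WNK1 restrains the NLRP3 inflammasome, so nulls are hard to recover with that pathway intact, probably because they die by pyroptosis. Rubidium uptake shouldn't need it. RAW 264.7 cells naturally lack ASC and are an easily bought fallback, though less certain to tolerate the knockout. Either way, pilot in edited pools before committing to a clone.

Order authenticated cells, DMEM, low-endotoxin serum, Cas9 protein, three synthetic guides against early kinase domain exons, a non-targeting guide and genotyping primers. You will also need electroporation reagents, antibodies to WNK1 and phospho-SPAK/OSR1, ouabain, bumetanide and the pan-WNK inhibitor WNK463. Bank the parental cells first, then check that 1 to 10 µM WNK463 reduces bumetanide-sensitive rubidium uptake, with ouabain present to block the pump. Mouse cells need about 1 mM ouabain.

For each guide, electroporate roughly 200,000 cells with 40 pmol Cas9 and 100 pmol guide, using the manufacturer's mouse macrophage program. Sanger sequence the pools on days 3, 7 and 14, and estimate editing with ICE or TIDE. Low editing from the outset means the guide or delivery needs work.

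If frameshifts persist, seed single cells into three 96-well plates and genotype 30 to 40 colonies. Keep three clones, from at least two guides, with every allele disrupted and no WNK1 protein. Freeze ten mycoplasma-negative vials of each in serum with 10% DMSO, alongside control clones from the same parent, and test a thaw. Allow three to four months.

If frameshifts fade, skip cloning and assay fresh pools four to six days after editing. For a permanent resource, a degron knock-in lets you remove WNK1 just before the assay, though it adds a few months. WNK463 alone may suffice if you don't need to distinguish between WNKs.

I can't speak for a particular core, but most editing cores offer guide design, electroporation, sorting and genotyping, leaving you the blots and uptake assays. Ask for the pilot to be quoted separately, with cloning conditional on its result.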